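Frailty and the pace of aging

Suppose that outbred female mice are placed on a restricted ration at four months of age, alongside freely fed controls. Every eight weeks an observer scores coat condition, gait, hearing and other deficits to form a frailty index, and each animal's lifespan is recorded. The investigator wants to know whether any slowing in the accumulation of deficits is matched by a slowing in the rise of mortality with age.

The natural comparison sets frailty progression against the Gompertz slope, b in h(t) = A exp(bt). Its weakness is that the diet's effect on b may not carry over to the next cohort. Early restriction cuts hazard by about half in genetically diverse females, but this can appear as a steeper slope with a lower baseline under one regime of housing and feeding, and as no significant change in either under another. Frailty could therefore seem to contradict mortality in only one of them.

Begin with the frailty trajectories, Kaplan–Meier curves and Cox hazard ratio. Fit the Gompertz model from diet onset, and check it against log hazards binned by age. If it fits, and the reading survives refits that set aside the earliest and then the latest deaths, give both parameters with intervals for these animals.

Next, estimate the slope and baseline effects in an independent cohort started at four months, and calculate the between-cohort differences with intervals. Link frailty to demographic aging only under conditions where the pattern repeats. With the present cohort, the investigator should report frailty and survival as two separate findings.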